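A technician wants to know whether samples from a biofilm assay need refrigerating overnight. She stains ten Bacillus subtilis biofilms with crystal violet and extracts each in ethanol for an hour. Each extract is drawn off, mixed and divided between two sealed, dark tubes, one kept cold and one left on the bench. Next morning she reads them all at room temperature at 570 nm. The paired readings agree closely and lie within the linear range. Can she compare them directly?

Begin with how a reading arises. A biofilm binds a dye mass M, and ethanol releases a fraction f into a volume V. With a standard-curve slope k, the blank-corrected absorbance of undiluted extract is A = kfM/V.

For two biofilms extracted in equal volumes, it follows that A₁/A₂ = (f₁/f₂)(M₁/M₂). This equals the ratio of bound dye only when the released fractions match. A growth treatment that changes a film's density or composition can lower f while raising M, so that the readings agree misleadingly. Such comparisons call for a second elution of the same vessels with 10% acetic acid.

Here, however, each pair comes from one extract, divided after it left the biofilm. Let s be the factor by which storage changes the signal. Then A(bench) = s(bench)kfM/V and A(cold) = s(cold)kfM/V. Both tubes share f and M, so dividing gives A(bench)/A(cold) = s(bench)/s(cold). Whatever stayed on the vessel wall has no effect on this ratio.

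She can therefore use the readings she has. She should calculate the ten paired ratios and check whether the confidence interval for their mean lies within her tolerance around one.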